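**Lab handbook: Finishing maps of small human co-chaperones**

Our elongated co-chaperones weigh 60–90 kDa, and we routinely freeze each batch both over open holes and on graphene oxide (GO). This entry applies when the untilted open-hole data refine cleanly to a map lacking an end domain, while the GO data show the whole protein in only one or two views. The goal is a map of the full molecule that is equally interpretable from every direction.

Writing off the open-hole data as entirely broken mistakes the majority for the whole population. It can throw away intact molecules in exactly the orientations you need.

1. Analyze GO particles on their own and match similar views between preparations. This establishes which density identifies a whole molecule.
2. Reopen the unfiltered open-hole stack and drop the crowded classes of partial molecules. Include earlier rejects, because rare intact views may have been discarded as junk.
3. Run 2D classification on the leftovers with a higher class count. Adjust and rerun until no further complete views surface. Spend most of your effort here, since this lets rare views form their own averages.
4. Retain every class with secondary structure and the end domain, regardless of size. Do not substitute 3D classification, which may distinguish the forms less reliably. Record the intact fraction, as this procedure rests on experience with a single protein.
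5. Compare orientation plots. If the sets fill each other's gaps, join their intact particles, eliminate duplicates and refine jointly. Repeating the GO views would add no coverage.
6. If useful views are too few, image more open holes without tilt. Divide the particles required by the intact particles per micrograph to get the micrograph count. Choose the thinnest ice containing protein, because thick ice spoils classes. Holey gold offers steadier quality, though you should not expect a higher intact fraction.
7. Inspect angular coverage and directional resolution, and count helices against the prediction. If the end domain weakens, partial molecules have probably slipped in, so select more strictly. Interpret it cautiously, since GO might order a normally flexible region.
8. If the views cannot be recovered, acquire a pilot set tilted by 30–35°. Tilting reduces signal and has mixed results, but can help below 100 kDa. Extend the run only after seeing well-defined new views and map improvement.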